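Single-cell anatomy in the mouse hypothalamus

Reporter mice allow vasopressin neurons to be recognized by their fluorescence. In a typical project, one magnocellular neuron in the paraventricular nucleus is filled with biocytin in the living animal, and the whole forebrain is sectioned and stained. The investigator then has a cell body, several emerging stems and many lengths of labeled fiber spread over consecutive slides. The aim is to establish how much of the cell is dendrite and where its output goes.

Trace everything arising from the soma and proximal dendrites to completion, and only then classify it by destination, caliber and branching. In rats, these neurons can bear several axon-like processes, which become false dendrites if the search ends at the first axon. Keep separate tallies of independent axon-like processes, collaterals and doubtful beaded twigs. Where a fiber fades at a myelinated tract, look farther along it, treating any continuation as inferred. The rat evidence is sparse and may not extend to mice, so confirm each origin by focusing through it.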